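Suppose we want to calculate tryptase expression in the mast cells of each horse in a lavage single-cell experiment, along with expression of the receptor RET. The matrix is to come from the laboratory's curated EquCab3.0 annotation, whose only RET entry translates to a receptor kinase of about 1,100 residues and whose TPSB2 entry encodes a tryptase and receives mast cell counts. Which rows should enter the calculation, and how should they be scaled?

Each row of a count matrix records molecules assigned to an annotated locus, and its name is copied from the annotation. The counts thus belong to whatever that locus encodes, and reading a row by name is valid when the name and the product agree.

That agreement is in doubt for horse lavage mapped to at least one EquCab3.0 annotation, where RET is among the foremost mast cell markers and probably denotes a tryptase. One resolves the doubt by examining the protein, since a tryptase has about 275 residues and the kinase about four times as many. Here the answer is already given. The only RET entry encodes the kinase, and tryptase has a named row with counts. The ordinary calculation follows.

First, select the cells. After quality filtering and clustering, let M be the set of cells from one horse in the cluster expressing MS4A2 and FCER1A.

Second, pool their molecules. Each cell yields only a small sample of its transcripts, so summing gives a steadier estimate. If x(g, c) is the count for gene g in cell c, define S(g) as the sum of x(g, c) over all cells in M.

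Third, account for sampling depth. S(g) grows with both the number of cells and the sequencing effort. So does T, the sum of S(g) over all genes, and taking their ratio largely cancels both influences. Expression in counts per million is therefore E(g) = 1,000,000 × S(g) / T.

Fourth, repeat the calculation for every horse, recording the number of cells in M beside each value.

Last, attach a biological meaning to each row. Since both names agree with their products, keep both labels, and report E(TPSB2) as tryptase expression and E(RET) as expression of the receptor kinase.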